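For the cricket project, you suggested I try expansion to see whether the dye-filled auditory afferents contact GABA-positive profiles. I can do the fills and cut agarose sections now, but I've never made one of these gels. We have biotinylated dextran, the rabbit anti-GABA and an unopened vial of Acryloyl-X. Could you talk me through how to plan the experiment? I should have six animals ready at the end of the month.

Stain the sections first, then expand them about fourfold with standard proExM. Practise on spare ganglia now, then run two of your six animals before committing the rest. Allow about two weeks per run, including a second antibody round.

1. Check that the dextran is lysine-fixable, or it will wash out. Most GABA antibodies need glutaraldehyde, so start with 4% formaldehyde plus 0.1 to 0.25% glutaraldehyde unless your datasheet says otherwise.
2. Cut 50 µm sections, remove the agarose and quench autofluorescence in fresh 0.1% sodium borohydride for ten minutes.
3. Block, then incubate in anti-GABA with 0.3% Triton for two to three days at 4°C. Follow overnight with Alexa 568 anti-rabbit and Alexa 488 streptavidin. Include no-primary and unfilled controls, and image before gelling. Check staining depth, as anti-GABA may reach only 10 to 20 µm.
4. Dissolve the Acryloyl-X at 10 mg/ml in anhydrous DMSO and freeze dry-stored aliquots. Anchor overnight at 1:100 in PBS.
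5. Order the gel reagents now. The monomer is 8.6% sodium acrylate, 2.5% acrylamide (neurotoxic, so wear gloves), 0.15% bisacrylamide and 2 M NaCl in PBS. On ice, add 0.01% 4-hydroxy-TEMPO, 0.2% TEMED and lastly 0.2% APS.
6. Soak sections for 30 minutes at 4°C, then set them flat between spaced coverslips for two hours at 37°C.
7. Digest overnight at room temperature in 8 U/ml proteinase K in 50 mM Tris pH 8, 1 mM EDTA, 0.5% Triton and 1 M NaCl. If the tissue tears on swelling, digest longer at 37°C next time.
8. Wash in PBS, repeat the primary as before, wash, and repeat the secondary for two days at 4°C. Digestion can leave material for antibodies to bind, so this can brighten the stain. The gain is uncertain for your antibody, especially after harsher digestion, so compare with once-stained practice gels and skip it if they are bright enough or it adds only background.
9. Wash, expand in four changes of water, mount on polylysine and image with a water objective. Measure expansion against your earlier images.

If the fill is dim, try more streptavidin after digestion. Score contacts in 3D within the well-stained depth, and compare against a shifted GABA channel within the neuropil to estimate chance.

At roughly 70 nm lateral resolution you can show close apposition, but not a synapse. Adding mouse anti-synapsin with a CF633 secondary would strengthen the case and suggest which side is presynaptic, while proof needs electron microscopy.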